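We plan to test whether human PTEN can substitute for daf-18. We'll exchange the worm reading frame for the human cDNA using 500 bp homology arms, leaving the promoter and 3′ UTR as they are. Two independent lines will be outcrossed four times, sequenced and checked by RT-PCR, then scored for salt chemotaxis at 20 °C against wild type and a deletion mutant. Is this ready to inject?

Off-target mutations are the usual fear, but two independent, outcrossed lines cover that well enough.

My concern is that you are testing a protein's ability through one untried expression design. Control sequences that serve their own gene needn't deliver enough product from a foreign cDNA, and an animal short of a good protein looks just like one with a useless protein. Sequencing and RT-PCR both stop before the step that would distinguish them.

Your design is one that fails. PTEN between the daf-18 promoter and 3′ UTR gives full-length mRNA, yet the animals avoid salt as deletion mutants do. Too little protein is a plausible reason, though unproven. You would conclude that function isn't conserved, when one copy of PTEN can in fact restore the behavior toward wild type.

Change the repair template before injecting. Build native promoter, GFP::T2A, in-frame PTEN with its stop codon, and the unc-54 3′ UTR, followed by a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. Cut just after the start codon, and make a matched null with the same guide and arms, omitting PTEN. Assay both beside wild type on the same day, allowing for partial rescue. It isn't known which part of this layout makes the difference, so copy all of it and leave the cassette in.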